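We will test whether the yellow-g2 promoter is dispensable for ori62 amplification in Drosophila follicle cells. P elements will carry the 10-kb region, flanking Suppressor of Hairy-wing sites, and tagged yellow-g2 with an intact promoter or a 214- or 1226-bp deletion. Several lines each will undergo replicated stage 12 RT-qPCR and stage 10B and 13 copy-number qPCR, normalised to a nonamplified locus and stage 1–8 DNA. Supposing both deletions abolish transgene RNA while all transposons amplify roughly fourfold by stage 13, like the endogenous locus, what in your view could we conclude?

Your transposons differ from the endogenous locus in having insulators and new neighbours, so it is fair to ask whether bound Suppressor of Hairy-wing changes transcription or firing. The intact and deleted constructs share those sites, though, and the intact one shows whether expression and amplification survive in that setting. To mislead you, the insulators would have to replace a transcription requirement while reproducing the endogenous fourfold level across several insertions. That is unlikely, since they mainly shield against position effects and are not known to act as amplification origins.

The other comparison that matters is transgene versus native DNA. Primers recognising both would let endogenous amplification mask a silent transposon, so use the tag or a construct junction. With specific primers, dividing by stage 1–8 DNA cancels insertion dosage and constant assay bias. Nurse-cell DNA dilutes the follicle-cell signal differently across stages, but does so equally for each construct and the endogenous locus, and cannot create amplification.

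You could therefore conclude that the yellow-g2 promoter, and the detectable transcription it drives in cis, are dispensable for ori62 amplification in this 10-kb context. Reaching fourfold argues that the late round of firing is retained, which a rise from about twofold at stage 10B would confirm. Keep the claim local: the endogenous gene and other genes are still transcribed, so a requirement for a product acting in trans remains possible.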